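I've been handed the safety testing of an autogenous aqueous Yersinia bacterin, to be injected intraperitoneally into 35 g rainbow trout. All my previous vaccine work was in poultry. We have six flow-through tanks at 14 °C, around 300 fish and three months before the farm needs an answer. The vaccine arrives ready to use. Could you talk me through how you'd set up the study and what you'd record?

I'd compare saline, single dose and double dose in duplicate tanks of 40 fish, leaving 60 for health screening, uninjected controls and spares. Like poultry pens, tanks are your experimental units. Get ethical approval and confirm the regulator's requirements first.

1. Check the batch's sterility and inactivation certificates. Acclimate the fish for two weeks and screen ten, including kidney culture.
2. Agree pass criteria with the farm vet, typically no vaccine-related deaths or illness and only minimal lesions.
3. Fast for 24 to 48 hours, randomize, anesthetize in about 80 mg/L buffered MS-222 and weigh. Add five marked, uninjected fish per tank, since injection alone can cause pigmentation.
4. Inject the label dose (usually 0.1 ml) or twice that, matching saline to the larger volume. Enter the ventral midline one pelvic fin length ahead of the fin base. Practice with dye on euthanized spares to check needle depth.
5. Record deaths, appetite, swimming, skin color, abdominal swelling, injection sites, temperature and oxygen daily. Necropsy and culture every casualty.
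6. At day 28, weigh and necropsy half of each tank, blinded. Score adhesions (Speilberg scale), melanin, fluid and fat changes separately. Even aqueous bacterins can pigment the fat under the injection site without adhesions, which Speilberg scoring misses. Take photographs and histology samples, including normal-looking fat and kidney. Add a fibrin stain (MSB) for possible thrombi, which controls can also show.
7. Repeat with the remainder at day 56, leaving about three weeks to report.

If only a routine batch check is required, double dose against saline for 21 days may suffice. The fuller design is better for a first use of the product.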